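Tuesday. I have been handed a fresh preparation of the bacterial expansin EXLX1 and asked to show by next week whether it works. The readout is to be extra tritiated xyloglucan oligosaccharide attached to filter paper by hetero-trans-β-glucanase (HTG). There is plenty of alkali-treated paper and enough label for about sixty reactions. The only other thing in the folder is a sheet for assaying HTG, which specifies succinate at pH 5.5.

These counts come from HTG joining cellulose to the label, so expansin shows up only as an increase over what HTG does alone. I need conditions that make that increase large. The sheet's pH suits the enzyme, but stimulation is insignificant there, and I could condemn a good preparation. It should be strongest at 4.5 and moderate at 6 and 6.8. That pattern is unexplained and thinly documented, so I will try all four.

Triplicates with 600 ng of expansin, with buffer and with inactive HTG come to 36 reactions. I must check the pH in mock mixtures, because the expansin's phosphate buffer will shift it. After 24 hours at 22°C, I will stop the reactions, do the alkali and water washes, and count. Then I will subtract blanks, divide expansin counts by buffer counts, and keep the pH with the best reproducible ratio and a signal well clear of background.

Could any protein do this, just by keeping HTG mobile? Possibly, so everything gets 0.33 mg/ml bovine serum albumin. My spare reactions will test whether the boost grows with dose and survives extra albumin.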